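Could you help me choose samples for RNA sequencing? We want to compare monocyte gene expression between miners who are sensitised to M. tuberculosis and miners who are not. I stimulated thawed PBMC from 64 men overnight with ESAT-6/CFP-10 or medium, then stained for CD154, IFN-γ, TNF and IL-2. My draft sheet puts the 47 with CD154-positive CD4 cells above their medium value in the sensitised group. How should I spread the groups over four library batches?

CD154 background can be high after overnight culture, and subtraction leaves noise and non-specific activation behind. Your 47 may include many unsensitised men, so regroup first.

Count CD4 cells making IFN-γ, TNF or IL-2. Compare each man's stimulated and medium counts with MIMOSA, a Bayesian mixture model, requiring a false discovery rate of at most 0.01 and at least three times background. Weak responses may be missed. Experience with CD154 varies between labs, so check both groupings against interferon-gamma release assay results. Then balance the revised groups across batches.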